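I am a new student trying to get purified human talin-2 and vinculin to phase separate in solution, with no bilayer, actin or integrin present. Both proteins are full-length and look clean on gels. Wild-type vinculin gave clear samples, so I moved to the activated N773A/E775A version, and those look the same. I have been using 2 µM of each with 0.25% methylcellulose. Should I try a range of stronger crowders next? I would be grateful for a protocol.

Leave the crowder alone and change the vinculin. "Activated" overstates what N773A/E775A does: it loosens one of two attachments between head and tail. Your talin is shut too, and the half-released vinculin cannot draw it into a network. Clear samples are what I would expect.

1. Make vinculin N773A/E775A/K944Q/R945Q/K1061Q, which disrupts both attachments. This is the decisive change. These five are sufficient, though possibly more than the minimum. A bacterial construct ending in a SNAP–His tag is convenient for labelling.
2. Resist cutting vinculin down to D1 to escape autoinhibition. That piece produces no droplets, most likely because it leaves talin dimers unconnected.
3. Stay with talin-2 that includes the dimerisation domain, as talin-1 droplets are smaller. E1772A is an optional enhancer that will not condense talin-2 on its own.
4. Mix the concentrated proteins together before diluting. The buffer is 10 mM imidazole, pH 7.5, with 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. Include storage-buffer salt in your sums, because extra salt works against you.
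5. Explore 1 to 6 µM at a one-to-one ratio initially. Wait an hour at room temperature, then let total droplet volume guide your choice.
6. Check for round shape, coalescence and recovery after photobleaching. Older droplets recover more slowly, so bleach at a fixed age.
7. Run three controls. Wild-type vinculin should give nothing, as should the new mutant carrying A50I, which prevents talin binding. Removing talin's dimerisation domain should sharply reduce droplets.

Should that fail, recheck the construct first. This advice comes from low-salt, crowded mixtures and may not hold elsewhere. If you later move to bilayers with 5% PI(4,5)P2, wild-type vinculin forms flat clusters with talin-2 without crowder. Be cautious with the mutant there, because its altered tail residues are implicated in lipid binding.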